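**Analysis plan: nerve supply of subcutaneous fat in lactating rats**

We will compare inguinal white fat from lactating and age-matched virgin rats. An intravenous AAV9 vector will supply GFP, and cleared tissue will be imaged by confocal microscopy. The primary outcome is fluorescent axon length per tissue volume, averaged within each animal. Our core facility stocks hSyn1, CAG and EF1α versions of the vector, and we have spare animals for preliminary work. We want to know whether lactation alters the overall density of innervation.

Reporter-positive length counts only axons whose neurons express the construct. In mouse inguinal fat, systemic AAV9-hSyn1 can omit TH-positive and CGRP-positive axons despite widespread synapsin, and anti-GFP cannot recover them. We will therefore start with EF1α, which labels both with less non-neuronal signal than CAG, and identify axons by counterstaining. Findings vary among laboratories and may not transfer to rats. A pilot comparing EF1α with hSyn1 will measure GFP-positive length divided by immunostained length for each class, in both groups. Coverage will decide the vector, with background considered second.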